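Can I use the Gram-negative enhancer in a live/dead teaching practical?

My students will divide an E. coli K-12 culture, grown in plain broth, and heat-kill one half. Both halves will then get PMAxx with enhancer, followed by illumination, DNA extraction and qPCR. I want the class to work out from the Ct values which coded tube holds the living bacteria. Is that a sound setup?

Your Ct differences arise because PMAxx enters cells with damaged membranes and, once illuminated, stops their DNA from amplifying. Intact cells exclude the dye and keep their signal.

The enhancer needs more thought when this chemistry is used to test antibiotic susceptibility. After ampicillin, it makes resistant E. coli look susceptible, so you omit it. After tetracycline, dye alone makes susceptible cells look resistant, so you include it. Those tests need drug-exposed resistant and susceptible strains in every run, since live and heat-killed controls reveal neither error.

Your cells never meet an antibiotic, though. Drug-free live E. coli tolerate the enhancer, and heat-killed cells lose their signal as intended.

Have the students set aside a no-dye portion of each tube. To a matching portion, add 25 µM PMAxx and 1× enhancer, leave it for 10 minutes in darkness, and illuminate it for 10 minutes on ice. After extraction and qPCR, calculate ΔCt = Ct with dye − Ct without dye. Keep the enhancer, and identify the tube with the small ΔCt as the live one.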